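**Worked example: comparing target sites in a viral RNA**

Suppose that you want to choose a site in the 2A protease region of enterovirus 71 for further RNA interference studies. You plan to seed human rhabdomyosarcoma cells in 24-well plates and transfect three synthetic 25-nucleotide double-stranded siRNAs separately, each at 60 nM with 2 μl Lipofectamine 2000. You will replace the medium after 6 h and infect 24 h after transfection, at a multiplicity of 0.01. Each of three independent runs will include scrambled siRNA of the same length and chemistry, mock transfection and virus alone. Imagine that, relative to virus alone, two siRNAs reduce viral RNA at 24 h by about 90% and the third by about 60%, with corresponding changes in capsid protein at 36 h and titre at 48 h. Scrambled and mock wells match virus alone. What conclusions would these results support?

The first thing I would ask is what else the duplexes do once they are inside the cells. Double-stranded RNA can trigger interferon, 25-mers are somewhat more suspect than 21-mers, and a low-multiplicity infection would amplify modest protection over successive rounds. However, your scrambled duplex has the same length, chemistry and delivery, and it leaves the virus untouched. An interferon explanation would therefore need sequence-dependent stimulation by your targeting duplexes, strong enough to cut replication up to tenfold, with none from the control. Such sensing mainly involves TLR7 and TLR8 in immune cells, and is unlikely to be that strong in rhabdomyosarcoma cells.

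Lipofectamine also disturbs membranes and endosomes, which the virus uses for entry, and toxicity could leave fewer cells to infect. You remove it 18 h before infection, though, and both mock and scrambled wells match virus alone, so neither the lipid nor the complexes have an appreciable effect. Sequence-specific toxicity at 60 nM remains possible, but enough to explain a 90% reduction would probably show in the monolayers before infection.

These results would support sequence-specific inhibition of enterovirus 71 replication by all three siRNAs, most plausibly through RNA interference, with agreement across viral RNA, capsid protein and infectious yield. Two are more effective under these conditions, leaving about 10% of the viral RNA against 40% for the third. Take those two forward, and use a dose titration and conservation across strains to choose between them, since these data do not separate them. The ranking reflects each duplex's loading efficiency as well as its target site. Because cleavage destroys the single RNA encoding the whole polyprotein, the results validate these sites as targets without establishing anything about 2A protease function itself.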